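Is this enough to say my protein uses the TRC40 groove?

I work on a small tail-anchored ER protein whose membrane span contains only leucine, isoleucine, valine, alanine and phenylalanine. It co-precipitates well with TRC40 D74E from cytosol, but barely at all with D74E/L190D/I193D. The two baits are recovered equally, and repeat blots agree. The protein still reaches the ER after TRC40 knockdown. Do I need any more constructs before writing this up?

**Best answer:** Report it as groove-dependent binding, using the prey-to-bait ratios from the constructs you have. An extra construct matters when a protein stays bound to L190D/I193D, especially one with a central transmembrane histidine. The introduced negative charges may accommodate such segments, so you would try L190K/I193K before declaring the groove irrelevant. Your membrane span is entirely hydrophobic and binding is lost, so the standard interpretation holds. Normal localization after knockdown suggests a backup route, which is fully compatible with binding in the groove.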